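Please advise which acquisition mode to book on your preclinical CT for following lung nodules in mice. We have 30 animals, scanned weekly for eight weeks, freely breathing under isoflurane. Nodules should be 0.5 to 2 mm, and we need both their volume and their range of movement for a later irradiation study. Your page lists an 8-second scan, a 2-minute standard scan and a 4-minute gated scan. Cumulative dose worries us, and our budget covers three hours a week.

Book the 4-minute gated scan. It is the only mode that measures movement, and breathing blur would distort volumes at 0.5 to 2 mm.

1. Reconstruct both respiratory extremes, using end expiration for volume and centroid displacement for movement. Keep breathing rates consistent.

2. Scanning takes two hours, leaving two minutes per changeover, so induce the next mouse during each scan and time a pilot.

3. Get the measured dose per scan before committing, as eight gated scans could total a gray or more. Keep a few controls scanned only at the endpoint.

If dose or time is too tight, gate half the cohort on alternate weeks, including just before irradiation. The 8-second scan suits screening for larger nodules, but don't mix modes within a growth curve.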